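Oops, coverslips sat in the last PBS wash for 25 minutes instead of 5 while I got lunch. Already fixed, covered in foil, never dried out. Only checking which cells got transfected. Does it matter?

No, it doesn't matter. Fixed cells are perfectly happy in PBS for 25 minutes, and yours stayed wet and dark, which are the two things that count. Stained coverslips are routinely left in PBS for hours, or overnight in the fridge, and an extra 20 minutes won't noticeably strip bound antibody or dim a fluorescent protein. If anything, the background may be a little cleaner.

Just carry on from where you stopped, with no need to refix, restain or add another wash. If mounting is next, dip each coverslip briefly in distilled water to avoid salt crystals, touch the edge to a tissue, and lower it cells down onto a small drop of mountant. Let a setting mountant firm up before using an oil objective, or seal the edges with nail varnish if yours stays liquid. If you can't get to them today, they will keep in PBS at 4 °C in their foil until tomorrow.

When you look, set the exposure against untransfected cells, if you have some, so that autofluorescence doesn't get counted as a weak positive. For a rough transfection efficiency, choose a few fields in the nuclear stain or transmitted light channel before switching to your marker, since the eye is drawn to bright patches. A couple of hundred cells is plenty.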